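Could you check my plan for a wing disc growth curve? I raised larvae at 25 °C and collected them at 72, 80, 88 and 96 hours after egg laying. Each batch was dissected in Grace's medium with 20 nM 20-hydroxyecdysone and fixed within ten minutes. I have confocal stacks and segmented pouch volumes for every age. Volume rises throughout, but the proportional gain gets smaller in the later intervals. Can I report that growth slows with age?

A hasty verdict that the medium caused this slowdown would discard a developmental result. That worry belongs to young discs kept alive for hours in low-ecdysone medium, where growth can fade although the tissue looks intact. Extracellular adenosine may contribute, and adenosine deaminase at about 8.3 ng/ml is then worth testing. Your discs were fixed within ten minutes, so the growth you measured took place inside larvae. You have no reason to add the enzyme or repeat the collection.

Go ahead with the usual analysis. Keep using volumes, because discs thicken and bend, and check that fixation, mounting and pouch boundaries were consistent across ages. Average ln(V) at each age, subtract the preceding age's average, and divide by eight hours. This gives the relative growth rate for each interval.

Each age contains different animals, so obtain confidence intervals by resampling larvae within ages. If the drop between early and late rates holds up against that uncertainty, report that pouch growth slows with age.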